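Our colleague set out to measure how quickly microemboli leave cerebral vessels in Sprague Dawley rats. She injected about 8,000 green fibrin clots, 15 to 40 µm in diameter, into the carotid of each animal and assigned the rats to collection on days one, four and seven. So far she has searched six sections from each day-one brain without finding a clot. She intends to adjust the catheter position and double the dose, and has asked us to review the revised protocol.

The revision should change the sampling times. Small fibrin clots can disappear from rat vessels and parenchyma within 24 hours, so even a perfect injection may leave empty sections on day one. A week-long schedule suits beads, or clots in mice, and doubling the dose is unlikely to rescue it here. The rat evidence is slight, and preparation may matter as well as species, so she should proceed as follows.

1. She should pilot her own clots, collecting brains immediately and at 1, 3, 6 and 24 hours. These times are reasonable but unvalidated. The immediate group establishes that clots arrive and that the label survives processing.

2. Each injection should include a known number of red polystyrene beads, kept low because beads cause occlusion and barrier leakage. Injections sometimes fail, so animals with few or no beads should be excluded. Her present sections cannot distinguish failure from clearance.

3. She should count both particles in the same sections and divide the clot-to-bead ratio at each time by the ratio in the immediate group. This estimates the fraction remaining, although fragmentation can inflate it. The main experiment belongs in the hours when enough clots remain to score.

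4. She should label perfused vessels with intravenous lectin and stain for laminin, then classify particles as in the lumen, outside the lumen but within laminin, or beyond laminin. Where she finds none, she should report how much tissue she searched and leave the proportions undefined.

Beads without fibrin, given a positive early control, would support clearance. They would not show whether clots dissolved in the lumen or crossed the wall first, which requires early or live imaging, or impaired fibrinolysis.

If her real interest is extravasation over a week, she can keep her schedule and use beads as the emboli, without applying their proportions to fibrin.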